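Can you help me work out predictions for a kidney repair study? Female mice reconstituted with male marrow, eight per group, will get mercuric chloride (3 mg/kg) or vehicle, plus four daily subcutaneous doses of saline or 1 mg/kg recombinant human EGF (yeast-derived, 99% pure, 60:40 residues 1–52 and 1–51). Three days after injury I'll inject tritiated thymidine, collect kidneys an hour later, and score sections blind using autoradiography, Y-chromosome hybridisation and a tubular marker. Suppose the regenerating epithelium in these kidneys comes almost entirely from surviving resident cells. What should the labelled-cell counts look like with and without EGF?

A one-hour thymidine pulse marks cells in S phase on day three. Silver grains over a tubular-marker-positive cell therefore identify replicating epithelium, while a Y signal indicates marrow origin. Mercuric chloride mainly damages proximal tubules, whose surviving cells carry EGF receptors and should be proliferating strongly at about this time.

One possible concern is that shortened, yeast-made human EGF might not work in mice. However, these forms lack only one or two C-terminal residues of the 53, leaving the three disulphides and the important receptor contacts, including leucine 47, intact. EGF needs no glycosylation, yeast can fold it properly, and human EGF activates the mouse receptor. A daily dose of 1 mg/kg is substantial, so most of its activity would have to be lost to conceal a response. That is unlikely.

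Assigning origin in sections is also imperfect. Some male nuclei lose their Y chromosome to the plane of section, while donor leukocytes lying against tubules can resemble Y-positive epithelium. The tubular marker limits the second error. As for the first, even missing half the donor nuclei would only turn an observed 2% into a true 4%, leaving resident cells dominant.

Labelled tubular cells should therefore be scarce in uninjured saline controls, somewhat more frequent with EGF alone, markedly increased after mercury, and most frequent after mercury plus EGF. In both injured groups, nearly all labelled tubular cells should be Y-negative, and these should account for almost the whole increase with EGF. Cells positive for thymidine, Y and the tubular marker should remain rare, roughly a few percent of labelled tubular cells at most, with or without EGF. Y-positive interstitial cells may be plentiful after injury, but they do not represent new epithelium.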